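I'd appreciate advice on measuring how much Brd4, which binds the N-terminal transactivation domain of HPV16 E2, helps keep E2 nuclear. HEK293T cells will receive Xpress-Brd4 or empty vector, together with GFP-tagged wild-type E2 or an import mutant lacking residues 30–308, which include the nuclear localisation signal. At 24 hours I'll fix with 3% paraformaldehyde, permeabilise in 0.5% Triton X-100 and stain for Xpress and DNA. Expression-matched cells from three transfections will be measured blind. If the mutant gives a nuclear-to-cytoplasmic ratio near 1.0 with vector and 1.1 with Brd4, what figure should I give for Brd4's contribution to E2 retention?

The tempting calculation treats the change from 1.0 to 1.1 as a 10% retention effect. That requires a mutant that has lost import but still binds Brd4.

Misfolding might impair binding, but the deletion boundaries reveal a more direct problem. The transactivation domain spans roughly residues 1–200, so removing residues 30–308 eliminates about 85% of it, including the key Brd4 contacts Arg37 and Ile73. The binding surface is absent however well the remainder folds. Binding would have to survive largely intact for this comparison to work, and it is probably abolished. A ratio near 1.0 is therefore expected with or without Brd4, even if Brd4 strongly retains normal E2. The extra 0.1 could reflect measurement variation or an indirect effect.

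No figure for Brd4's contribution should be given from this mutant, whether 10% or approximately zero. The wild-type comparison shows the effect of added Brd4, although active import may mask it. A suitable test would disable the localisation signal with point mutations, keep the transactivation domain intact, and confirm Brd4 binding and some nuclear entry. Comparing that construct with an otherwise identical R37A/I73A binding mutant, with and without added Brd4, would isolate binding-dependent accumulation, and photobleaching measurements of nuclear exit would test retention directly.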